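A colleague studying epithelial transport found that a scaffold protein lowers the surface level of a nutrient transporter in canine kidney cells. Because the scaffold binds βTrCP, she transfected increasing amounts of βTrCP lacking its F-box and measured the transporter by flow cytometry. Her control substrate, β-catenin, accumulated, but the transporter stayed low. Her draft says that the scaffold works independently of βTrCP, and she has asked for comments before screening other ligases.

That conclusion could discard the very ligase she is seeking. F-box-deleted βTrCP can rescue one substrate yet miss another dependent target at every dose tested, so β-catenin vouches only for itself. How often this happens is unknown, and she needs a genetic test in her own cells.

She should knock out βTrCP1 and βTrCP2 together, sequence every allele, and stably restore each paralog separately. They may not be interchangeable: HIV-1 Vpu, for example, relies mainly on βTrCP2. In each line, she should divide surface transporter without the scaffold by surface transporter with it. Dependence predicts a ratio that falls toward one in the knockout and recovers with the relevant paralog.

She should also run a scaffold mutant that cannot bind βTrCP. Its difference from wild type should vanish in the knockout and return with add-back, although a lingering gap may mean that the mutation disrupts another partner too.

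The screen becomes worthwhile if downregulation survives a verified double knockout in which a known target is rescued. Until then, the draft should call the result inconclusive.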